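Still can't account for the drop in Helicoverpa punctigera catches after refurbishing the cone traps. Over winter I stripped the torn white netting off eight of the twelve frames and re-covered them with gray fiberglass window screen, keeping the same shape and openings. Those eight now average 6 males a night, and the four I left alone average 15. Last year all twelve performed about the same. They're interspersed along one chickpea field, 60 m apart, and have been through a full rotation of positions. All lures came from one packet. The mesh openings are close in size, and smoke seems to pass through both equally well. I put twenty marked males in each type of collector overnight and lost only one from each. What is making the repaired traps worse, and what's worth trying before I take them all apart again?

My best bet is that the gray screen has made the traps harder for the moths to see. Even at night, males of the related corn earworm appear to use brightness against the foliage as well as pheromone to find a trap, so gray cones tend to catch fewer than white ones. A darker cone may also transmit less skylight, discouraging males from moving upward. Your collector test shows that they stay once caught, but says nothing about whether they get that far. H. punctigera may not respond the same way, so I'd confirm this on a few traps first.

Wrap the outside of four gray traps in white cheesecloth or netting, covering cone and collector separately so the top still lifts off, and keeping the entrance and funnel open. Run them against the four gray and four original traps for twelve nights, rotating positions nightly. Compare each trap's share of the night's catch as well as raw counts. The gain from wrapping varies a lot, so it may not close the whole gap.

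Next I'd suspect odor, since fiberglass screen is usually coated in plasticized PVC, or contamination from adhesive or handling during the repair. Washing with unscented detergent and airing in the sun for a week or two should reduce that. Third, stiffer screen can leave a lip or gap where the cone meets the collector, stopping climbers or letting them out. Check that junction and the seams with a flashlight, seal any gaps, and confirm that the lures hang at the original height.

If wrapping falls short, watch one trap of each type during peak flight, ideally with an infrared camera. Males turning away downwind suggest odor or outward appearance. Males entering and then dropping out suggest lighting or footing inside the cone, while a holdup at the top points to the junction.

Before dismantling anything, swap collectors between two old and two repaired traps for a few nights, if those were re-covered too. If the catch follows the collector, you only need to redo the tops. Then line two cones with netting to test footing, and hide screen offcuts near the lures of two white traps to test odor. Give these about a week, rotating positions.

If wrapping works, do all eight and replace the cloth when it darkens. If nothing helps, re-cover just two in netting matching the original, and do the rest once their catches recover. Meanwhile, record each type separately and use only the four originals for comparisons with last year.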